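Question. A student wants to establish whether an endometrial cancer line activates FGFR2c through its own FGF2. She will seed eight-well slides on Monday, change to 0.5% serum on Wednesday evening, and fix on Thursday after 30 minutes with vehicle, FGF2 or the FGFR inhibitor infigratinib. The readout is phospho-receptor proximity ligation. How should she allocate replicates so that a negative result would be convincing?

Model answer. Every well undergoes the same deprivation shortly before its normal activity is assessed. Cells change in response to such handling, and replication merely measures the changed state more precisely. C2C12 muscle precursors transfected in suspension with the polymer GenJet, for example, form few fibres, possibly because the procedure stresses them. Repeating that procedure would never reveal how well they ordinarily fuse.

Here the shared step is Wednesday's medium change. Starvation can reduce endogenous FGF2 and basal phosphorylation without impairing the response to supplied FGF2. She could therefore obtain a reproducible false negative with an excellent positive control. This isn't universal, since reports from other cell types conflict, and she must check her line.

Each independent repeat, say three on separate weeks, should contain a main arm in fresh 10% serum and a comparison arm in 0.5% for 16 hours. Both need vehicle, 10 ng/mL FGF2, 300 nM infigratinib and the combination, plus an untreated well stained for FGF2. She should analyse puncta per nucleus separately for each arm. A negative in starved cells is convincing only if their FGF2 is preserved. Otherwise, the conclusion must rest on the full-serum replicates.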